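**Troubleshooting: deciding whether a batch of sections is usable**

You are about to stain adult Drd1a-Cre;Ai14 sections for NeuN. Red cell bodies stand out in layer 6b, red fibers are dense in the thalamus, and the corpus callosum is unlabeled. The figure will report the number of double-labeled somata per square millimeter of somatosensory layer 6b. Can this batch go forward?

Rejecting the batch over its dark callosum would waste good tissue. That appearance is normal for this cross. It becomes a problem when someone concludes that the cells send no axons across, since a reporter can display one pathway richly and show nothing in another that viral tracing reveals.

Your figure counts labeled cell bodies and makes no statement about where their axons travel. Stain for NeuN as planned, outline layer 6b, count the double-labeled somata, and divide by the outlined area.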